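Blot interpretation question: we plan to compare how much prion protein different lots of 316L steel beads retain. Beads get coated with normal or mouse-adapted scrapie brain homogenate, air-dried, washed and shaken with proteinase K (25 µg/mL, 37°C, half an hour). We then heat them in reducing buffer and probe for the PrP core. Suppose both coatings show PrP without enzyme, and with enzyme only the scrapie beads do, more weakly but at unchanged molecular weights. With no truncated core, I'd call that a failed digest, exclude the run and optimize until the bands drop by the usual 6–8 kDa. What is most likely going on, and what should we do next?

In solution, proteinase K removes the exposed N-terminus of scrapie PrP, so an unshifted pattern would ordinarily suggest incomplete digestion. But your normal coating disappears under the same treatment, and the scrapie signal weakens. That argues against dead enzyme. Unequal loading could leave a remnant only on the scrapie beads, yet ordinary partial digestion of accessible scrapie PrP should produce at least some truncated core, since the tail is the easy part to cut.

So could the digest work without leaving a shifted band? You are examining only what stays on steel after drying, washing and shaking. The N-terminal region is basic and contains metal-binding histidines, making it a plausible contact with the surface. Adsorption, together with packing in dried aggregates, could shield it from the enzyme, leaving full-length molecules to be released by hot sample buffer. Molecules that do get clipped might lose their anchor and enter the liquid you discard. Either route gives weaker bands at unchanged sizes, while unaggregated normal PrP is degraded.

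That fits your pattern better than a failed reaction. I think you are probably seeing protected, surface-bound, full-length scrapie PrP, though I am much less sure how much reflects shielding and how much reflects loss of clipped material. Forcing a shift with harsher digestion could strip away the material you want to measure.

Keep the run and hold the conditions fixed, with two checks. Digest the same scrapie homogenate in suspension alongside the beads, where the usual 6 to 8 kDa drop would validate the enzyme and gel. Also concentrate and blot the bead digest supernatant to look for released core. If the suspension control shifts, accept the unshifted bead bands, compare total retention between lots using the undigested lanes, and report the digested lanes separately as protease-resistant PrP remaining bound.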